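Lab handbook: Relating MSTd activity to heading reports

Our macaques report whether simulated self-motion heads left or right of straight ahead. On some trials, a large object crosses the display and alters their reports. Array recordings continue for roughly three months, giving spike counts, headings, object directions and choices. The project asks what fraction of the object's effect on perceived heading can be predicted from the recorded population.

1. Protect the behavioral denominator before recording. True-heading rewards train compensation, inflating the fraction neurons seem to explain. Random, guaranteed or withheld rewards on ambiguous headings leave lopsided errors elsewhere, so they train it too.

2. Establish unbiased object-free performance and intermix those trials, because they distinguish choice habits from perception.

3. Jointly fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with heading x, cumulative normal Φ, lapses λ, noise S_c, shared decision bias D, and perceptual shift P_c for each object condition (zero without objects).

4. Steady early estimates with priors: Gaussian from past data for P_c, including daily variation, zero-centered Gaussian for D, and gamma for S_c.

5. Put the left/right reward boundary at P_c alone, so compensation gains nothing and side habits lose juice. Use its prior mean until all conditions have run, then its posterior mean, updated every trial.

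6. Check for shrinking shifts across sessions before dividing decoded shifts by behavioral ones. Evidence for this procedure is sparse, and previously learned compensation passes for perception, so also review each animal's reward history.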